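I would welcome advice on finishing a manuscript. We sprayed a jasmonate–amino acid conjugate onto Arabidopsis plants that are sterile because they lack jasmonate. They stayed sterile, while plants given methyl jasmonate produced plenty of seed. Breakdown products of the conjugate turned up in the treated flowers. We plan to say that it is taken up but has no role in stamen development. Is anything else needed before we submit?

Run jasmonoyl-isoleucine (JA-Ile) through your exact protocol, and withhold that claim unless it reproducibly restores seed set. It will probably fail despite being the natural signal. Methyl jasmonate is unusually effective as a spray, far better even than free jasmonic acid, so its success cannot validate conjugate delivery. Nor can your breakdown products, which might lie anywhere in the flower.

Should JA-Ile fail, describe your candidate's activity as unresolved. To go further, develop a delivery method that works for JA-Ile, then retest the two side by side under identical conditions.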